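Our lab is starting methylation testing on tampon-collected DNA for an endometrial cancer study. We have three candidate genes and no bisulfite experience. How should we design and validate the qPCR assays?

I'd use probe-based methylation-specific qPCR (MethyLight) with a commercial conversion kit.

- Target CpGs methylated in tumors but unmethylated in benign endometrium, cervix, vagina and blood.
- Design two or three 70 to 120 bp assays per gene on converted sequence, with two or three CpGs per oligo, including one near each primer's 3′ end, plus converted non-CpG cytosines.
- Start with 10 to 20 ng DNA, 400 nM primers, 200 nM probe and 60 °C annealing, normalizing to CpG-free ACTB.
- Run methylated, unmethylated, unconverted and no-template controls. Require 90 to 110% efficiency, and establish the 95% detection limit with 20 replicates.
- If tumor DNA is scarce, pilot two assays per gene on different regions and strands, since they sample different molecules. Count either as positive, and keep both if added cases outweigh added false positives.
- Fix cutoffs and a minimum ACTB level, then validate blind in independent cases and age-matched women with benign bleeding.

Collect tampons before biopsy, standardizing wear time and preservative.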